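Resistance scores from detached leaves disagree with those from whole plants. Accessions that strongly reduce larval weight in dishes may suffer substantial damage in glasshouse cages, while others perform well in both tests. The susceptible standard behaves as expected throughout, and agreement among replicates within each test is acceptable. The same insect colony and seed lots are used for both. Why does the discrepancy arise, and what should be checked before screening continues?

Most likely the tests measure different things. Larval weight reflects food quality, whereas cage damage also depends on insect choice, consumption and plant size. Larvae may even eat more of a poor leaf while growing less. Excision is the next suspect, since it alters defences and water status differently among accessions. The third is that the sampled leaf is unrepresentative, and caged larvae move to more palatable tissue.

Take three discordant accessions, two consistent ones and the susceptible standard, with about ten plants each. In one environment, compare detached leaves, matching attached leaves in sleeves, and individually caged whole plants. Use the same larval age and duration, and record weight, survival and absolute area eaten.

If detached and attached leaves disagree, excision is responsible, so replace leaves daily or use sleeves. If only whole plants differ, see where larvae feed and sample those tissues. Low weight with heavy consumption throughout indicates compensatory feeding, so score both traits. If the discrepancy disappears, look to host choice in shared cages, glasshouse conditions or percentage scores penalising small plants.

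Meanwhile, advance accessions that pass both tests, but discard none on dish results alone. If the disagreement remains unexplained, select on whole plants.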